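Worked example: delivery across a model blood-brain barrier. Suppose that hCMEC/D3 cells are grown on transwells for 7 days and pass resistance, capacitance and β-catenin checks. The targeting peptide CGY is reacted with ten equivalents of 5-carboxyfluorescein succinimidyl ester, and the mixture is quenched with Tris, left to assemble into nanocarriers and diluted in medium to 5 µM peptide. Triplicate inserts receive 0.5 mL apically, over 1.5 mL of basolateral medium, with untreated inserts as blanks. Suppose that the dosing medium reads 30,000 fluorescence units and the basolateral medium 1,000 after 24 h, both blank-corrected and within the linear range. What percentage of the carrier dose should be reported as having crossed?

Fluorescence reports fluorescein whether it is attached to a carrier, to a lone peptide or to neither. It measures carrier transport only if the label being counted belongs to carriers.

Here, ten equivalents of dye were used, and nothing was removed. Tris quenches the reactive ester but leaves the dye fluorescent. Assuming roughly one label per peptide, the dosing medium contains 5 µM peptide-bound dye and about 45 µM Tris adduct or hydrolysed dye. Around 90% of the label is therefore unattached to peptide.

Allowing for the two volumes, the fraction of fluorescence that crossed is (1,000 × 1.5)/(30,000 × 0.5), or 10%. Could free dye account for this? Only about 11% of it would need to cross to supply the entire signal. That is quite plausible for molecules of roughly 400–500 Da over 24 h, because hCMEC/D3 monolayers are fairly leaky to small solutes even when they pass their integrity checks. The untreated blanks contain no dye and cannot correct for this.

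No percentage of the carrier dose can be reported. The 10% describes total fluorescence and is compatible with no carrier crossing at all. The experiment should be repeated with HPLC-purified labelled peptide, alongside free dye and a labelled, non-assembling control peptide. Basolateral samples should be checked chromatographically for intact conjugate, and a claim that assembled carriers crossed would also need evidence of particles on that side.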